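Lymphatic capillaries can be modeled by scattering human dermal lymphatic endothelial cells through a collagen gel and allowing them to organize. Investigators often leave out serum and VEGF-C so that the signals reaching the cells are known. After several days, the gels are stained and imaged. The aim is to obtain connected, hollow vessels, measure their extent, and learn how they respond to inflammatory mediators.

The five factors that support blood endothelial tubes are insufficient here. Lymphatic cells given these alone chiefly form cords that appear to disassemble, possibly through excess contractility and regression signaling. The decisive step is to supply four drugs from the first feeding.

1. Suspend cells from passages 3–9 at 2 million/mL in 2.5 mg/mL collagen I. Allow 30 minutes for polymerization.
2. Have ready Medium 199 containing Reduced Serum Supplement II, which provides insulin, along with FGF-2 at 50 ng/mL and IL-3, SCF and SDF-1α at 40 ng/mL each.
3. Add the cyclic AMP elevators forskolin (10 µM) and IBMX (100 µM), the p38 inhibitor SB239063 (10 µM), and the HDAC6 inhibitor tubacin (10 µM). Feed as soon as the gel sets.
4. Give control gels the factors alone. Record time-lapse images from seeding to separate failed assembly from collapse.
5. Exchange the medium at 48 hours, retaining every factor and drug, and introduce any test mediator. Vacuoles, lumens and branched networks should emerge over 48–72 hours.
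6. Fix at 72 hours and stain for CD31. Verify lumens in confocal cross-sections, and measure tube area at positions selected in advance.

For a positive regression control, apply 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin together for 24 hours, which overrides the drugs. To protect against this challenge, substitute 10 µM TCS HDAC6 20b for tubacin and include the GSK3β inhibitor SB415286 at 25 µM.

The drugs can conceal responses, so a lack of regression, as with IL-1β, does not prove insensitivity. Investigate by withdrawing them at 48 hours and comparing stimulated with unstimulated gels.

Support for the method is mostly pictorial and comes from a single laboratory. Longer culture, other lymphatic sources and the need for each drug remain unsettled, so omit drugs singly before simplifying. Media containing serum or VEGF-C may not share the original failure.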